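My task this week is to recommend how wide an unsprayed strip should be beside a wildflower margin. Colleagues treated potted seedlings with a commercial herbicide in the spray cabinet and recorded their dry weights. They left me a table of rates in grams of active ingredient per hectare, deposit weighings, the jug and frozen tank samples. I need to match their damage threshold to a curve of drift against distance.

Normally I would accept rates calculated from the label, but the jug could be off by tens of percent without calibration showing it. A weak jug would inflate the damage threshold and make my strip too narrow. Evidence on such discrepancies is sparse, so only testing ours will settle it.

I will request chromatographic assays of the product and tank samples, checking storage stability. Multiplying each measured concentration (g/L) by its measured deposit (L/ha) gives the g/ha actually applied. I will refit the threshold on those figures before reading off a distance.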